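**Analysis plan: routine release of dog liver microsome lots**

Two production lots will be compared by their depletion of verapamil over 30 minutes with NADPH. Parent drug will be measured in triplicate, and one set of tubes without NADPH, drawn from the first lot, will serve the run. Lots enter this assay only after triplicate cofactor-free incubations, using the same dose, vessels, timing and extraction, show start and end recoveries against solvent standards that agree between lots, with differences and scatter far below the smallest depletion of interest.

The single control set will be used for both lots. Borrowing a control distorts turnover when preparations lose different amounts of drug without metabolism, as human liver and hamster ovary cell microsomes do with tamoxifen. Here, the entry requirement establishes that these lots have matching recovery for this drug under the assay's own conditions. Any remaining difference is too small to matter, so sharing adds negligible bias.

For each reaction, we will calculate the percentage of the dose depleted as 100 × (mean parent in the shared control − parent with NADPH) / parent added. Each lot will be summarized by its mean and replicate scatter, with control variability included in the uncertainty of its depletion. A depletion, or a difference between lots, that falls within scatter will be recorded as unresolved.

The report will list measured and nominal concentrations and refer to the recovery records for both lots. No additional control arm is required, and the release comparison will proceed on parent depletion against the shared baseline.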